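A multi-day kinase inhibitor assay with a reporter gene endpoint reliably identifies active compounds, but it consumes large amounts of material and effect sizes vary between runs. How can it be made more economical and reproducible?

Miniaturise the assay and shorten the exposure, then report potency against a reference inhibitor on every plate. IC50 is usually more reproducible than fold change, which depends heavily on cell state.

Assuming a cell-based assay, I would make these changes in order:

- Use single-use frozen aliquots from one cell batch and one serum lot, since passage and confluence are the likeliest sources of drift.
- Compare 6, 24 and 48 hours with your current endpoint, and keep the shortest that preserves compound ranking. A destabilised luciferase helps if the reporter turns over slowly.
- Move to 384-well plates, starting with 2,000 to 5,000 cells in 30 to 40 µl. Fill the outer wells with buffer to limit evaporation.
- Screen at one concentration, then run only hits as eight-point, threefold dilutions in duplicate. Use fresh compound aliquots and constant DMSO, ideally 0.1%.
- Scale results between vehicle and full inhibition, and read viability in the same wells to separate inhibition from cell loss.

Validate with about ten known actives and inactives on three separate days, aiming for Z-prime above 0.5 and IC50 values within threefold. If the controls drift, suspect cells or reagents. If only certain compounds drift, check their solubility and stability.

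If the response really needs several days, triage with a one-hour phospho-substrate assay and keep the reporter for confirmation.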